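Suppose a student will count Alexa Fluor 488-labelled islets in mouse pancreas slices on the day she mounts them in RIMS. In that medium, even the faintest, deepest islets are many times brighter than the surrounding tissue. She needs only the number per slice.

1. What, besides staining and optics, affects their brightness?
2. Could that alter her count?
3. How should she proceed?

1. Iohexol, the main solute in RIMS, weakens the fluorescence of xanthene dyes, Alexa Fluor 488 among them. When targets are barely detectable, this makes it worth testing a medium with less iohexol, such as OPTIClear.

2. It could not here. Her dimmest islets are already obvious while sitting in RIMS, and she is recording their number without measuring intensity. Making them brighter would add none to the total.

3. She should use RIMS, image that day and count the islets as usual.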